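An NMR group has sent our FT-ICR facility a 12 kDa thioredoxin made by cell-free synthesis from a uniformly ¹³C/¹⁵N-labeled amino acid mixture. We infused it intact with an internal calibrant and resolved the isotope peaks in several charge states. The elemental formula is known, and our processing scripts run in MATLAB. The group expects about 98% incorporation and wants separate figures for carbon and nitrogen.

Calculate the theoretical peaks with a direct centroid calculator such as emass. Near full enrichment, isotopicdist with only its abundances edited can misplace protein peaks by over 15 ppm, swamping the instrument's error. Evidence is limited and the cause is unconfirmed, so trust neither a fixed correction nor a wider Fourier window.

The calculation follows from how peaks arise. Each atom draws its isotope independently, so when two parts of a molecule combine, their probabilities p and q multiply and their masses add. Pairs sharing a nominal mass form a peak with abundance P = Σpq and centroid M = Σpq(m₁ + m₂)/P. Add atoms successively, pruning negligible terms.

At 100% enrichment, every carbon and nitrogen is heavy. The fully labeled peak must therefore equal the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen, well within 1 ppm. Because means add, the mean mass at 98% must equal the summed abundance-weighted atomic masses. Verify both, then overlay the spectrum. If a gap of many ppm appears, examine the simulator first.

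A missing label of either element costs about one dalton, so different enrichment pairs give almost identical envelopes. Mainly the 6.3 mDa difference between the shifts distinguishes them, and tolerances of 2–5 ppm let wrong pairs fit. Match within 1 ppm, or, if that accuracy is unavailable, measure one enrichment independently and fit the other.

Search a grid of both abundances, refining to 0.1 percentage point. Scale both patterns to a maximum of 100, give unmatched simulated peaks zero observed intensity, and minimize RMSE = √mean[(simulated − observed)²]. Use intense charge states, since weak peaks can converge falsely. Look for a compact well below about 10, away from the grid edge.

This derivation assumes uniform labeling. If the envelope is too broad or has an excess low-mass tail, suspect mixed enrichments and report a range.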